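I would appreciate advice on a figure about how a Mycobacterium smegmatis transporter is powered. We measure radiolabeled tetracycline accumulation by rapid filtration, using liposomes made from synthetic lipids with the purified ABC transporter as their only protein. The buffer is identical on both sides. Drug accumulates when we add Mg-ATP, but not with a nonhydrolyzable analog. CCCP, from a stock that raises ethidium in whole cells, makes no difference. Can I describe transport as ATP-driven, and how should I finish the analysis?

Yes, you can. An unchanged drug signal with CCCP is a poor guide to energy source in intact cells, where many transporters coexist and a dose that affects ethidium may fail to reveal a proton-driven pump's contribution for another substrate. That setting calls for knockdowns compared in live and fixed cells.

Your liposomes contain a single purified protein, so there is no unidentified pump to overlook. You have also imposed no proton gradient, and transport appears only with hydrolyzable ATP. The straightforward reading is sound.

Finish with the usual kinetics. Convert filter counts to moles of tetracycline using its specific activity, subtract the background from protein-free liposomes, and fit the early linear portion of each time course. Divide the slope by the amount of reconstituted protein. The ATP-dependent rate is the rate with ATP minus the rate without nucleotide. Repeat with independent reconstitutions, and show the ATP, analog and ATP-plus-CCCP conditions together.

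Base the legend on the nucleotide requirement, and mention CCCP insensitivity as consistent with it.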